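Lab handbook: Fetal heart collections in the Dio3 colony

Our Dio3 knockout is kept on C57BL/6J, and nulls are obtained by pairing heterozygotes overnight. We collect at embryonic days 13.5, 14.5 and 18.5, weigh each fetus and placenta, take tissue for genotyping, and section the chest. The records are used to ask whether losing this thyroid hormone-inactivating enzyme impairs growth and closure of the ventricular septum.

1. Whenever you pair heterozygotes, also pair wild types from our colony, matched for age and parity. Dio3 acts in the uterus and placenta, so wild-type intercross fetuses can be delayed or malformed, and using them alone can mask the phenotype.

2. Schedule several dams per cross and age, setting the number from pilot litter variance. Siblings do not independently replicate a pregnancy.

3. Label fetuses as null, heterozygous, littermate wild type or control-cross wild type. Pooling the last two would blur the shared effect. Because Dio3 is imprinted, note that heterozygotes have mixed parental origins.

4. Read all hearts blind and plot defects against weight. An early opening may reflect delay, so check whether openings persist at day 18.5.

5. Calculate null minus littermate wild type, littermate minus control-cross wild type, and their sum. These give the genotype, shared and total effects.

6. Fit one model per age, since differences can change direction. Include cross, genotype, sex, litter size and a random litter term.

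7. If the wild-type groups disagree, check plug records and litter sizes, then show both. Evidence for the shared effect is limited, so its size must come from our own animals.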